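Four days after you infiltrate a Nicotiana leaf with new genes, a fluorescent reporter is glowing at its peak. Harvest then for the bioplastic PHB, though, and a working pathway can look dead. Polymer apparently builds slowly, so growers infiltrate again on day five and collect on day thirteen.

People fishing for sugar-binding proteins displayed on phage meet something similar. Each selection round enriches binders only modestly, possibly because they grip weakly and multiply slowly. After the customary three rounds, a rare binder is still too scarce to find. Both methods work once they get enough time.

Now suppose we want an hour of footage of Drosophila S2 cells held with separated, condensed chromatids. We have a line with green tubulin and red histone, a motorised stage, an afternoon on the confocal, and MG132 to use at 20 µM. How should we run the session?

Notice that we need one process to finish before a cutoff. Whenever you guess that allowance from faster examples, you risk calling a slow success a failure. Proteasome inhibition is our accumulating polymer, and the disappearance of cyclin B is our harvest. Dose at separation, as works in human U2OS cells, and S2 cells will exit as though the drug were useless.

We can't postpone this harvest, so we start earlier. S2 cells need about 30–60 minutes' lead, probably because of slow uptake, and nobody can predict onset that far ahead. Mark many metaphase cells, take one baseline round, add the drug and leave it in. Image every five minutes, and keep cells that enter anaphase 30–60 minutes after addition. Book at least two hours from dosing, and use this first session to confirm the window.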